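Irradiating soil is meant to empty it of life, so that every colony you later count comes from the bacterium you added. But resistant organisms can survive in dry soil and multiply once it is wetted, and your strain gets the credit.

Withholding methanol is meant to silence a methanol-induced gene in Pichia yeast. Yet on a colony blot, a strong secretor can stain fully without it, probably because a trickle of protein collects on the membrane and saturates the stain. Both methods mistake a reduction for an absence.

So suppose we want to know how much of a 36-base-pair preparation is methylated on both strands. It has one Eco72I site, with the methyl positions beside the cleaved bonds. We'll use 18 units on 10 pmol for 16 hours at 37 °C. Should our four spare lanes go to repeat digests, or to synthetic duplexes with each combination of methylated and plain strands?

Notice that repeats alone would leave us trusting an off switch we haven't measured, and whatever gets past a switch can become substantial overnight. A lone methyl group is our radiation dose, our missing methanol. Trust it, and we call all the cut DNA unmethylated. Nor can we call all the survivors fully methylated. The resemblance is only in the logic, since the reason for this enzyme's behaviour is unknown.

Choose the synthetic duplexes. Under these conditions Eco72I cuts unmethylated DNA completely, fully methylated DNA hardly at all, and either hemimethylated form by roughly half, despite that well-placed methyl group. Digest all four alongside your sample and measure the hemimethylated fraction cut, h. A sample cut fraction C then puts incomplete methylation between C and C/h, so if you see 5% cleavage, allow for about 10%.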